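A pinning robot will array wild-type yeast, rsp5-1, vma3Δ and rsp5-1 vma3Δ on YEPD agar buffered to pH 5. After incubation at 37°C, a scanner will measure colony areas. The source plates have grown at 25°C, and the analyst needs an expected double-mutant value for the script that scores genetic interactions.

Colony area relative to wild type estimates fitness, W. Independent defects each retain a fraction of growth, so they multiply:

Interaction = W(double) − W(rsp5-1) × W(vma3Δ).

Entering zero for the temperature-sensitive parent would make a negative score impossible. But pH 5 YEPD suppresses both rsp5-1 and glc7-12, allowing growth at 37°C, while their vma double mutants grow very poorly. Expect a positive product and a negative score. Support for this suppression is only qualitative, so measure every term on the same plate, and confirm temperature sensitivity on unbuffered YEPD.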